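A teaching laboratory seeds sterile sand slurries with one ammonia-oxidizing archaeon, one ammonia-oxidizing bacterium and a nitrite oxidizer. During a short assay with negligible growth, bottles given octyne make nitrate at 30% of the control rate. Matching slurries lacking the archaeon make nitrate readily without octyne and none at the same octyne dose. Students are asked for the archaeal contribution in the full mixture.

Nitrate made under octyne comes from archaea plus any bacterial ammonia oxidation that survives the dose.

**1. When does assigning all of it to archaea go wrong?**

It goes wrong when bacteria remain partly active, as they can in natural sediment even with repeated dosing. Without growth, and with archaea unaffected, the treated-to-control ratio is R = a + f(1 − a). Here a is the archaeal share and f is the fraction of bacterial activity left. Surviving bacterial activity pushes R above a.

**2. Does that concern apply to these bottles?**

It does not. The slurries lacking the archaeon contain the same bacterium in the same sand, and this dose stops their nitrate production. Their untreated counterparts show that the cells were capable of working. Thus f is effectively zero under the assay conditions.

**3. What should the students report?**

They should use ordinary subtraction. With f equal to zero, a equals R, so the archaeon accounts for 30% of ammonia oxidation and the bacterium for 70%. No growth model or further correction is needed.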